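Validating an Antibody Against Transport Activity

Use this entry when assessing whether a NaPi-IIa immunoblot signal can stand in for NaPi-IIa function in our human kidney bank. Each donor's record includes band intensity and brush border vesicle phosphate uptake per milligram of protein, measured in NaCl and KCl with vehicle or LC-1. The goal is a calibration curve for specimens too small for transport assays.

The usual first move is to plot band intensity against LC-1-sensitive uptake. However, LC-1 blocks all three SLC34 transporters, so that plot credits NaPi-IIa with an extra 20–40% or so of total sodium-dependent uptake.

1. Reassay each donor with vehicle, BAY-767 and LC-1 together. This step matters most, because BAY-767 selectively inhibits the protein your antibody detects.
2. Choose doses from vesicle titrations spanning 1 nM to 100 µM. Look for plateaus, since solubility can limit inhibition.
3. Run ten-second triplicates at 25°C and pH 7.4 in 1% DMSO, to keep rates linear and comparable.
4. Remove background by subtracting KCl from NaCl values, giving V, S and P in the treatment order above.
5. Calibrate the band against V − S, because this is NaPi-IIa activity. Log S − P as NaPi-IIb/c and P as non-SLC34 activity, so that neither enters the curve.
6. Investigate runs that violate V ≥ S ≥ P beyond error, or where a drug shifts KCl background or sodium-dependent leucine uptake, since nonspecific effects would distort the calibration.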